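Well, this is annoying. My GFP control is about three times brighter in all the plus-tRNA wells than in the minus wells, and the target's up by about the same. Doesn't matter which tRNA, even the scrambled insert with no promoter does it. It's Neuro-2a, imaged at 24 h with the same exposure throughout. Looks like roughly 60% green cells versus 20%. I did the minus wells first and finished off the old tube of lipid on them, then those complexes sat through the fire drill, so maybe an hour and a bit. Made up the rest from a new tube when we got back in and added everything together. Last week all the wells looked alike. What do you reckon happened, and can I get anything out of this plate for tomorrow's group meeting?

Your minus wells almost certainly transfected poorly. Going from 20% to 60% green cells accounts for the threefold rise in both signals, and the promoterless scrambled insert shows that it doesn't require tRNA expression. There are two likely causes, which this plate can't separate:

1. The complexes sat too long. Most lipids want about 5 to 20 minutes, and longer waits can let complexes aggregate and lose activity. Remake them if you're interrupted again.
2. The old lipid had deteriorated, or the last of the tube came up short. This is a little less likely if the same tube worked last week, and using the new one fixes it.

For tomorrow, you can still compare the tRNA wells with the scrambled wells, since they shared the new lipid and timing. Scrambled is a good negative control anyway. Leave the minus wells out of the fold changes, subtract background, and plot target and GFP separately relative to scrambled, showing individual wells and percent green. If the target is also imaged, measure its intensity within GFP-positive cells, using one threshold throughout and checking for saturated pixels. I wouldn't rescue the minus wells by dividing by GFP, as that correction is unreliable across such different efficiencies.

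From what you describe, the slide will probably say, "No obvious tRNA effect over scrambled in one experiment. Minus wells transfected poorly after different handling, repeat under way." Quantifying may reveal smaller differences, which I'd call preliminary. Last week's images would make a useful comparison, particularly if they were also near 60% green.

For the repeat, use one lipid master mix, equalize total DNA with empty or scrambled vector, and give all complexes the same incubation. If you want to know the culprit, add a few wells with the minus mix and new lipid, held for 15 versus 75 minutes. A drop at 75 minutes implicates the wait, while two good transfections point to the old tube.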